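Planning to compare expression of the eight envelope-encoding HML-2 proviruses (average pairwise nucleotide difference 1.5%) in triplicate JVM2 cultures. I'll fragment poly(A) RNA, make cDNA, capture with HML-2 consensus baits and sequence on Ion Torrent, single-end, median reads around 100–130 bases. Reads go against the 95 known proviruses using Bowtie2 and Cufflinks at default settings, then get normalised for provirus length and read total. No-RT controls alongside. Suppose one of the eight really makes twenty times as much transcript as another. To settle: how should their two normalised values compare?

I start from what this pipeline was built for: ordinary genes, different enough that most reads reveal their origin. Do these proviruses qualify? At 1.5% divergence, a read of 100–130 bases covers only 1.5 to 2 differences between a given pair. Roughly 15–20% of reads would cover none, and more would be ambiguous against at least one of the seven relatives.

Default Bowtie2 reports one alignment, choosing pseudorandomly among ties, so Cufflinks never sees the alternatives. The strong locus therefore donates reads to the weak one and gets few back. How much would matter? Leakage of just 5% equals the weak locus's entire true output. As a rough illustration, if each retains 70% and passes 5–10% to the other, I get 14 against 1.7–2.7. Other expressed relatives add further background. Length normalisation and no-RT controls cannot undo this.

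I also wonder about capture bias, but long baits should tolerate such small differences similarly.

So I expect the correct order but a substantially compressed ratio, very roughly five- to tenfold, and lower for close relatives. To recover twentyfold, I would count reads covering locus-specific variants, normalise by uniquely mappable length, and check recovery using simulated mixtures.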